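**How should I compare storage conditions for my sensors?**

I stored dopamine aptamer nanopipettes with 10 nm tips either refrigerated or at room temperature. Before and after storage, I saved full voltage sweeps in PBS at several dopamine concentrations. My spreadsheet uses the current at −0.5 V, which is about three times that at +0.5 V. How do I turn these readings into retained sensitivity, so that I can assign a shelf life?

**Best answer:** First rebuild your spreadsheet from the +0.5 V readings, the low-current branch. Dopamine contracts the aptamer layer, concentrating its charge, which raises the high current and lowers the low current. Contraction probably also slows ions in the layer, lowering both. These effects add at +0.5 V but roughly cancel at −0.5 V, where a healthy sensor can look expired.

Calculate (I − I_blank)/I_blank at +0.5 V, expecting negative values. For each pipette, divide the response after storage by the response before, at the same nonsaturating concentration. Base shelf life on that ratio.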